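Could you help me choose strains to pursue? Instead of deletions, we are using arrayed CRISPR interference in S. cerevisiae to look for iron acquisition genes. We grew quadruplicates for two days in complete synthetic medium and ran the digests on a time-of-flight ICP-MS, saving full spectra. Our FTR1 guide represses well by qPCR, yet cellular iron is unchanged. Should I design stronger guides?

Well-fed yeast with impaired iron uptake can maintain normal Fe, Cu, Co, Mn and Zn while accumulating molybdenum, so your guides may be fine. Extract Mo from your spectra. Only one screen supports this profile, so confirm it in ftr1Δ and iron-limited wild type. Select biomass- and plate-normalized robust Z-scores above 3.5 for Mo, or below −3.5 for Fe or Cu, which fall in other labs. Treat high Mo first as possible iron deficiency, perhaps from copper shortage, and try rescue with each metal. Check the main alternative, mitochondrial dysfunction, on glycerol with and without supplements.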